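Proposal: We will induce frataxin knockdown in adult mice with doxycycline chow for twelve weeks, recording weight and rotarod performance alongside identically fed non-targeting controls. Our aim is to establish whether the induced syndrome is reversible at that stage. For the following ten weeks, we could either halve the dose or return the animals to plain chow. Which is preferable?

Review: Either option changes exposure to a compound with effects beyond the gene it controls. When such a compound burdens weakened animals, relief from it can be mistaken for a benefit of the returning protein. Doxycycline inhibits mitochondrial translation and may do this in frataxin-deficient mice. Findings differ between laboratories, so anyone crediting recovery to frataxin should check by restoring it with the drug still present.

These applicants, however, ask only whether the syndrome reverses. Recovery by either route answers that, so they need no additional arm. Halving the dose could leave substantial knockdown, making persistent illness uninformative. They should switch to plain chow and continue measuring as planned.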